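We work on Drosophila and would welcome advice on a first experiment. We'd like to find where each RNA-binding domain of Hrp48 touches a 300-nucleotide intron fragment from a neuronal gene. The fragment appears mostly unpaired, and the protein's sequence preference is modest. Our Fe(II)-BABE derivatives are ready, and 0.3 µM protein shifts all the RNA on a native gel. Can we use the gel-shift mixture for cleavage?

Keep that mixture for comparison, but also try one containing 9% splicing-competent fly nuclear extract. On an otherwise empty intron, Hrp48 can visit many low-affinity positions and blur the pattern. Nuclear proteins probably block these well enough to offset the extract's consumption of radicals.

Combine 0.1 µM heated, snap-cooled RNA with the extract, 1 mM ATP and 20 mM creatine phosphate. Raise the conjugate to 0.9 and 1.2 µM, because your gel shift doesn't tell you what suffices among competitors. Start with 30–45 minutes of binding at 30°C, or your extract's usual splicing temperature. Cool the samples, then give them 10 minutes on ice with 0.025% peroxide and 5 mM fresh ascorbic acid. Stop the reactions and read the RNA by primer extension.

Equalize lanes using constant background bands, and divide by a mock-conjugated cysteine-free sample prepared the same way. Values from 2 upward mark strong cuts, and those from 1.2 to 2 need confirming.

This advice rests on little evidence, so let reproducible ratios decide which mixture and dose you keep.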